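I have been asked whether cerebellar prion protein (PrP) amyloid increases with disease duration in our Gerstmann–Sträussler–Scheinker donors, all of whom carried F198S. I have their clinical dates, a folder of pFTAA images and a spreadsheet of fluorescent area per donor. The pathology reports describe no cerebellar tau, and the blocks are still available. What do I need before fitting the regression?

Remeasure the burden with thioflavin S first. In F198S cerebellum, pFTAA can skip genuine PrP cores and label their surroundings, probably amyloid-β (Aβ), so my slope might describe the wrong protein. Having no tau does not exclude that. On adjacent sections, I will confirm cores with a mid-region PrP antibody, remove Aβ-immunopositive rims, and use 100 × confirmed core area / sampled tissue area as my outcome. The evidence behind this concern is slim, so I will also check whether pFTAA fills those cores, with known positive tissue stained alongside.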